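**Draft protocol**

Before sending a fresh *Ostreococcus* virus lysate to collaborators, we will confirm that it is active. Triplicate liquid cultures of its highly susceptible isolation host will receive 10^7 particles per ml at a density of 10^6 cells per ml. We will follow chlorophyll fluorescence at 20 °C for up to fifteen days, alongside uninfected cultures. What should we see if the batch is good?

**Comments**

This relies on one kind of assay, and a response absent under one set of conditions can appear under another. Less susceptible *Ostreococcus* strains, for instance, may grow on in liquid although the same virus clears them in soft agarose.

That difficulty arises when a screen extends to such strains. You are using only the highly susceptible isolation host, on which the two formats agree. An active batch should make the cultures collapse, so proceed as drafted.

1. Infect exponentially growing cells at the stated dose.
2. Divide infected by control fluorescence at each reading.
3. Release the batch if that ratio falls steeply while the controls stay healthy.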